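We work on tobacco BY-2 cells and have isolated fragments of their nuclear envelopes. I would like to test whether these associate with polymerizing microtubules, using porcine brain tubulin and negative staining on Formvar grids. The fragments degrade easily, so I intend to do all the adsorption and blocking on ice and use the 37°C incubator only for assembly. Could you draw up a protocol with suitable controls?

Your grids need one more warm incubation, a serum block at 37°C before they see tubulin. With cold blocking alone, the film itself can collect microtubules during assembly, and these will touch your fragments whether or not they bind. Warming possibly exposes unblocked sites, so equilibrating in buffer would not solve it. To limit degradation, add protease inhibitor cocktail at 1:100 to both serum blocks.

**Prepare the grids on ice.** Allow 10–15 minutes for adsorption. Give them 10 minutes on 10% normal goat serum in 20 mM Tris-buffered saline (pH 7.5), then 3 minutes on 5% bovine serum albumin in the same saline. Wash with cold tubulin buffer, which is 80 mM PIPES (pH 6.9), 2 mM MgCl₂ and 0.5 mM EGTA.

**Block again in the warm.** Use 10% goat serum at 37°C for 15 minutes, with a short buffer wash afterward to reduce carryover.

**Assemble and fix.** Set each grid on cold tubulin containing 1 mM GTP and 5% glycerol. A 2 mg/mL preparation rich in microtubule-associated proteins is suitable. Incubate in a humid chamber at 37°C for roughly 5 minutes, stopping before crowding obscures contacts. Fix at room temperature for 5 minutes in 1% glutaraldehyde, wash, and stain.

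**Validate before counting.** This approach has mostly qualitative support from a different material. Omit the fragments and compare microtubules per random field after no block, cold blocks only, and the full procedure. The unblocked film verifies polymerization, while the full procedure should leave very few. Increase the warm blocking time and repeat if necessary.

**Control for what remains.** Examine tubulin by itself for meshes resembling fragments, and choose a size threshold accordingly. Check that fragments survive the procedure with GTP but no tubulin. Finally, compare the proportion contacting microtubules with that of equally blocked latex beads of comparable size. A higher proportion indicates association, but does not establish that the envelopes nucleate microtubules.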